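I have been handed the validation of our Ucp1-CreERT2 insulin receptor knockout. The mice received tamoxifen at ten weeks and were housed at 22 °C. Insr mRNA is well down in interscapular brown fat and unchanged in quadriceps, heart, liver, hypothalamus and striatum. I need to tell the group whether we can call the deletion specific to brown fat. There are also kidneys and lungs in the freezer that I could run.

Neither brain sample tests the choroid plexus, where this driver can recombine in a small fraction of cells. Kidney and lung would miss it too. Before picking more tissues, I will cross our driver to Rosa26-tdTomato, match our induction conditions and survey broadly, sectioning the ventricles with the plexus intact. The evidence is thin and concerns only a reporter, so I will test labeled sites separately for recombined Insr. Meanwhile, I will list the tissues we tested and name the choroid plexus as a reported site we have not examined.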